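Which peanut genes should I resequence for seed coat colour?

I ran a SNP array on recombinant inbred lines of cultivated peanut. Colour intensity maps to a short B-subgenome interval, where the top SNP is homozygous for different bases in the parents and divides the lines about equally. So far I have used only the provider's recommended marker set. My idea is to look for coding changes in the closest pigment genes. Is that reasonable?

Best answer: It is, once you know that both parents own those B genes. Peanut is an allotetraploid whose similar subgenomes can exchange segments. Where A has overwritten B, a probe may pick up A and return a convincing alternative genotype. The map position can be right although one parent has no B allele to resequence.

The first two checks matter most.

1. Ask the provider for every marker, since the recommended set excludes poor call rates. Sort by coordinate. Do neighbours go blank together in one parent and the same half of the lines? If so, treat the block as one presence/absence marker and compare colour between its classes. Occasional good calls within it do not rule out loss. Unrelated blanks more likely mean poor DNA or mismatched probes.

2. Sanger sequence both parents with primers that amplify A and B together, spanning known differences. Paired peaks at those sites show both copies. Finding only A suggests B is absent and also shows that the PCR worked.

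3. Obtain around tenfold long-read coverage and map to a contiguous assembly, ideally the other parent's, leaving out secondary alignments. Divide local depth by the chromosome mean. B near zero with A near two indicates replacement, whereas A near one indicates simple deletion of B.

4. At replacement borders, take reads containing both subgenomes, cut them into 15-mers and ignore those found in both. The remainder locate the switch. Confirm each junction by PCR and sequencing, and validate one on known heterozygotes for routine screening.

5. Consider every lost, doubled or disrupted gene, including homoeologues found only by sequence search. Compare sequences and transcripts per copy, since summed expression may increase. Even an appealing pigment gene needs functional testing.

This reasoning rests on limited oilseed rape evidence, with cross-hybridisation inferred, so I cannot give odds for peanut. If neighbouring calls and both depths look ordinary, go ahead with your idea.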